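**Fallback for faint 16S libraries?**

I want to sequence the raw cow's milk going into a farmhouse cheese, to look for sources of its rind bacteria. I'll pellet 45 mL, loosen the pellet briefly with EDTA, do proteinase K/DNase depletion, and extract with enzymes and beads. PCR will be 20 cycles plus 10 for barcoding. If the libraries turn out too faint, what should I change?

**Best answer**

Look at the point where your cells get buried in everything else that spins down. Freeing them afterward isn't necessarily as effective as keeping that material dispersed, since any lumps that remain enter the next digestion.

With milk you get clotted casein, which probably obstructs proteinase K. Your order gives only a quarter to a third of the 16S qPCR signal available. You might then abandon good samples, or raise the first PCR to thirty cycles and lose diversity, possibly including the rind organisms you're after.

Move the EDTA ahead of the first spin, which stops the clot forming. Use 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE per 45 mL milk, followed by 20 minutes at 13,000 × g and 4 °C. By qPCR, expect Ct to fall about 1.6–2 cycles. Keep your cycle numbers and pool replicate reactions if necessary. The effect on community composition is unknown, so prepare every milk you intend to compare with the EDTA added first.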